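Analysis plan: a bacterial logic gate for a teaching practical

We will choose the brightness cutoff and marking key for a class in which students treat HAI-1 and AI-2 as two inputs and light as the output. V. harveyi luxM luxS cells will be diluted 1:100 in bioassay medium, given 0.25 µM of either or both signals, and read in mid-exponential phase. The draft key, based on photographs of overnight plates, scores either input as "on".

The key will be rebuilt around the signals present during class. Overnight wells may also contain endogenous CAI-1, whereas early HAI-1 wells leave two receptors repressing light. Setting blank-corrected light per optical density to 1 for AI-2, we will provisionally expect 0.001 for HAI-1 and 2 for both. HAI-1 alone will score "off", with the cutoff near 0.03, midway between the single inputs on a log scale. Because laboratories' findings conflict and CAI-1's contribution is inferred, instructors will verify these levels with early and overnight readings before fixing the key.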